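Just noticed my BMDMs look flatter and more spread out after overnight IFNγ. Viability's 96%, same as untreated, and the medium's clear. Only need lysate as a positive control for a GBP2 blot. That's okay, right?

Yes, that's fine. BMDMs normally flatten and spread with IFNγ, and overnight treatment should induce GBP2 strongly, so go ahead and harvest.

- Rinse with cold PBS and scrape directly into RIPA with protease inhibitors (100 to 150 µl per well of a six-well plate), since activated cells are hard to lift.
- Load 10 to 20 µg beside the untreated lysate, and expect a much stronger band at about 65 to 67 kDa.
- Freeze the rest in small aliquots at minus 80°C for future blots.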